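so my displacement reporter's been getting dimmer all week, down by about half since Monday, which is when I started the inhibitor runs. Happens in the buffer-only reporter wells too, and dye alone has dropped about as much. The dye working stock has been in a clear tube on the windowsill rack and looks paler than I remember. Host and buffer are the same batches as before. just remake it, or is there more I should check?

Yes, remake it, as the dye has almost certainly bleached on the windowsill. The stock looks paler and dye alone has dropped as much as the reporter, which points away from the host or inhibitors. Make it from powder or a concentrate kept dark, use an amber or foil-wrapped tube, and prepare working dilutions daily.

Before the next run, read old and fresh dye side by side, with and without host, at Monday's settings. If fresh dye restores the signal, you're done. If it's also dim, check the gain and wavelengths, then compare the parent stock's absorbance with a solution freshly made from powder. Don't compensate by adding more old dye, since its breakdown products may bind the host too.

This week's inhibitor data deserve a look, because losing dye changes the host-to-dye ratio and can shift the displacement response. Runs normalised to controls on the same plate are probably fine for ranking if the controls stayed well separated and the traces were linear. Avoid comparing raw slopes between days or applying Monday's calibration to later plates.

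Repeat one inhibitor curve from late in the week with fresh dye. If it agrees, that supports keeping the rest, though I'd still rerun any IC50 you plan to report. Logging the reporter-only signal at fixed gain each day will catch future drift early.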